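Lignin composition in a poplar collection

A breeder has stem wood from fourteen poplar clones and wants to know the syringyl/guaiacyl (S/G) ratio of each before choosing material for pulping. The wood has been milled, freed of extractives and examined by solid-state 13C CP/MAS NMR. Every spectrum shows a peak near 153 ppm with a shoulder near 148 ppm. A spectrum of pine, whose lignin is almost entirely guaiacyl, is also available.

Obtain the ratios by constrained peak fitting. Fit one representative spectrum with S at 153 ppm and G at 148.5 and 146.5 ppm. Lock positions, widths and shapes, then fit every clone with only amplitudes free. From the areas, S/G = A(153) / [A(148.5) + A(146.5)].

Subtracting scaled pine would rank the clones roughly correctly, but about halve the ratios and compress their range, probably because softwood's own 153 ppm shoulder removes real S signal. Fitting agrees much better with HSQC NMR and pyrolysis mass spectrometry. Results differ among laboratories, so check several clones by HSQC.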